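A system that keeps changing can wipe out the signs of its own early response, leaving a final measurement to suggest that little happened.

Consider two buds on a cut plant stem. One grows and suppresses the other. In some Arabidopsis lines, the leader then stops, for unknown reasons, and its rival draws level. Their final lengths imply that they hardly competed.

Or consider a dye used to tag resident lung macrophages. Partway through an allergic response, dendritic cells can carry it as well, possibly after swallowing tagged cells. By the end this has passed, and the tag seems trustworthy. Both endpoints are accurately measured, and both give a false history.

**Exercise**

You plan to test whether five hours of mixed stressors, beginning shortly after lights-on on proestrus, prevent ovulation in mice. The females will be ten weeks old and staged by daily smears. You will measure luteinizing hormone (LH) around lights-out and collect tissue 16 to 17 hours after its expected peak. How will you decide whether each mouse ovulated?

**Solution**

Collection comes about a day after the disturbance. Oocytes are normally found in the ampulla, the wide part of the oviduct, but their stay is temporary, like the bud's lead or the stray dye. Looking only there would group early ovulators with blocked animals and overstate blockade. The buds and lungs require extra time points, whereas here a record can survive further along the tube.

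Some stressed mice do have such oocytes, apparently released early by an unknown mechanism. Flat evening LH and an empty ampulla therefore cannot decide the question.

Remove each oviduct with its ovary and a little uterus, and check that controls have ampullary oocytes. Puncture swollen ampullae and count. Otherwise, open the entire oviduct with fine needles, recording number and position. Classify ampullary oocytes as roughly on time, lower ones as probably early, and two fully searched, empty oviducts as no ovulation detected by collection.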